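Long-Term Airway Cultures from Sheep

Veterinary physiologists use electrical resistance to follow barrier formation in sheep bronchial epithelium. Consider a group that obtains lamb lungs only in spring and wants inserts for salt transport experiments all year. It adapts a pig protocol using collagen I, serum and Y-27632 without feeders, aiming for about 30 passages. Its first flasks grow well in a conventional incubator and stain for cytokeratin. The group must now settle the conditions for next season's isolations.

Expand part of each new isolate at 2% O₂ from the outset, alongside a portion at ambient oxygen, and differentiate both at ambient oxygen with Y-27632 retained. This advice is borrowed from limited evidence in pigs, so sheep cells need their own comparison.

Pig airway cells kept in ambient oxygen for about 30 passages almost always lose their attachment during differentiation, regardless of the oxygen then supplied. Those expanded at 2% can form a lasting barrier with cilia and mucins. Because the two look alike in growth and cytokeratin staining, thriving sheep flasks cannot settle the choice.

Maintain both portions with 10 µM Y-27632 and freeze samples at intervals. At the intended working passage, seed 200,000 cells/cm², allow confluence, and supply differentiation medium from below. Include inserts without inhibitor to learn whether sheep cells need it. For three weeks or longer, record detachment and blank-subtracted resistance multiplied by membrane area, then stain separately for cilia and mucins. Adopt the expansion condition that gives a durable, differentiated barrier across donors.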